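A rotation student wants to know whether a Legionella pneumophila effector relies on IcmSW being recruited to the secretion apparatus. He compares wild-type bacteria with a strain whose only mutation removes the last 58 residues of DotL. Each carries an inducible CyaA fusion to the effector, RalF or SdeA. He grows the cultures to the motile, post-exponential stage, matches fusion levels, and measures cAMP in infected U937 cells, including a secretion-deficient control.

A drop in cAMP reveals an adaptor requirement only if the mutant's secretion apparatus is otherwise working at harvest.

Question 1. When does a post-exponential harvest break that condition?

It does so in ΔicmS bacteria, where ClpAP degrades DotL as stationary phase begins. Even independent effectors are then exported poorly, so those comparisons need early induction and a late exponential harvest.

Question 2. Must this student repeat his experiment with younger cultures?

No, his harvest is appropriate. His mutant has an intact icmS gene, and although DotL lacking its last 58 residues cannot bind IcmSW, it remains stable even without IcmS. The mutation selectively impairs export of dependent effectors without causing DotL loss.

Question 3. How should he interpret his readings?

He should analyze them in the ordinary way, subtracting the secretion-deficient background from both signals and dividing mutant by wild type. RalF should be near one and SdeA far lower. With those controls in order, a low ratio for his effector supports a need for IcmSW binding to DotL.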